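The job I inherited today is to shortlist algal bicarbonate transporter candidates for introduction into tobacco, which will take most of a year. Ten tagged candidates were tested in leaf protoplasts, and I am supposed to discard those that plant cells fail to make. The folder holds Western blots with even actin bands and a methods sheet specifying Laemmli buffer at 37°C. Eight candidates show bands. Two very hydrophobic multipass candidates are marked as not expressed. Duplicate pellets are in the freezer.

A band appears only when a protein is made, stays dissolved in sample buffer, enters the gel and transfers. My shortlist is meant to reflect the first of those steps, but these blanks could come from the second. Very hydrophobic proteins can be lost even at 37°C, presumably as aggregates, with actin and other transporters unaffected. I could be throwing out a good candidate because of a heat block.

So I am relabelling both as unconfirmed and delaying the shortlist for one blot. Cooling the old lysates may undo nothing, which means using the duplicates. I will digest them with DNase I, add room-temperature 2× Laemmli buffer one to one, and then separate each into a bench portion and a 37°C portion for 45 minutes. I need equal loading, untagged protoplasts under both treatments, and a long exposure.

Any specific band puts that candidate back in contention. I cannot count on one, since there is little evidence on how common this is. Continued blanks would send me to immunofluorescence, extraction, transfer, and construct and transcript checks.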